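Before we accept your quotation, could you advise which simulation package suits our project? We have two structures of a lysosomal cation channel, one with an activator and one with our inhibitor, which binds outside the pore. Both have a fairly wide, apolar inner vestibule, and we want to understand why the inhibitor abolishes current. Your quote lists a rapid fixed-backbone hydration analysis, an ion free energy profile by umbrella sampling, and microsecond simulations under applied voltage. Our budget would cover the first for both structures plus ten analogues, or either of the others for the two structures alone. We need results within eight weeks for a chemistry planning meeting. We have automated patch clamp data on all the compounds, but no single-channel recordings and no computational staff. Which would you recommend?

I would choose umbrella sampling, which locates and estimates the barrier to ions, provided both structures are first relaxed without protein restraints. An inhibitor bound outside a wide, apolar vestibule may act by reshaping it so that water withdraws, which can stop ions without physically closing the pore. Drying can require the helices to move slightly together, so the fixed-backbone analysis could make your inhibited channel look wet and open.

Please have both structures run unrestrained first, in replicate, for at least 200 ns and until hydration settles, ideally within two weeks. A wet activator structure and an intact but drier inhibitor structure with a higher barrier would support the mechanism. If they stay similar, look for a gate elsewhere, such as the filter. Agree that decision point, the eight-week delivery and any extra cost before accepting the quotation.

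The analogues can wait. A fixed backbone also misses conformational changes caused by each one, so you should not expect a reliable potency ranking. If you later compare them with your patch clamp data, include weak and inactive compounds as controls.

Applied voltage simulations, also unrestrained, are better for studying conductance and selectivity, but may yield few crossings, and you have no single-channel data to validate them.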